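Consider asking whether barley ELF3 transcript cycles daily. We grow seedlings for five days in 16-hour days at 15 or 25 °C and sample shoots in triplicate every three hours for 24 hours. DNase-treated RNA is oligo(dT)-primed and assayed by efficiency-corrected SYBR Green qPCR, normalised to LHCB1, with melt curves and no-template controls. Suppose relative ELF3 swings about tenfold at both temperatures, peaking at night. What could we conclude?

The quantity measured here is ELF3 transcript divided by LHCB1 transcript, so a swing can come from either. Efficiency correction, DNase treatment and melt curves help establish that each amplicon is measured properly, but none shows that the denominator holds still.

LHCB1 encodes a light-harvesting chlorophyll a/b-binding protein and is a classic clock-controlled, light-induced gene. Its transcript typically rises around dawn, peaks in the morning to midday and falls to a trough at night. To explain the whole result, it would need to vary about tenfold, which is only about 3.3 PCR cycles and is well within the plausible range for seedlings under light–dark cycles.

If ELF3 were perfectly constant, dividing it by this rhythm would therefore give a large peak at night, just as observed. Agreement between 15 and 25 °C offers no reassurance, because LHCB1 should cycle at both temperatures, and the triplicates would all share the same distortion. ELF3 may well have a rhythm of its own, but the ratio could exaggerate it, shift its apparent peak or supply the entire pattern.

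The supportable conclusion is only that the ELF3 to LHCB1 ratio cycles. Much or all of the swing probably comes from LHCB1, and these data do not establish whether ELF3 cycles, with what amplitude or at what phase. A quick first check is to plot each gene's raw Cq against time, provided equal RNA amounts were reverse-transcribed. An LHCB1 Cq rising by about three cycles at night while ELF3 stays flat would identify the artefact. The existing cDNA should then be renormalised to the geometric mean of two or three references, such as actin, ubiquitin or a PP2A subunit, verified as stable across these times and temperatures. Any rhythm that remains can be attributed to ELF3.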